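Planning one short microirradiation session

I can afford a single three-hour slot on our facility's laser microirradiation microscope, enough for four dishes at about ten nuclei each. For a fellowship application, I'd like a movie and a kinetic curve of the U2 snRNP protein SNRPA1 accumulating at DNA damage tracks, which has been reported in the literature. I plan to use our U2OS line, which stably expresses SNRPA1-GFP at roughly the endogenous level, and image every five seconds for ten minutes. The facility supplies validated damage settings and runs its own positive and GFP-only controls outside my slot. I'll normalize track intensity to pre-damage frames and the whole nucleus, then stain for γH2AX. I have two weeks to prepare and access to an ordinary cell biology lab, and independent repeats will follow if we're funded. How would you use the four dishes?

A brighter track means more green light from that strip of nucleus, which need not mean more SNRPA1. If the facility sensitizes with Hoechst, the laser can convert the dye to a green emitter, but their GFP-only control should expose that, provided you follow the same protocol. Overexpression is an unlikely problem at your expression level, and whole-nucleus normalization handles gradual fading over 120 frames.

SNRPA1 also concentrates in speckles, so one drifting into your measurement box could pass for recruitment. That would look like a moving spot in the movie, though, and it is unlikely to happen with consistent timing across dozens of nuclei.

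The speckles raise a more basic question, though. How much SNRPA1 is free to move to a track? At endogenous levels, much of it should be tied up in U2 particles engaged in splicing. The reported stripe may have relied on surplus protein from overexpression, so your line risks giving a flat curve despite good damage. With only one session, I would try both supplying a surplus and releasing protein from its usual work.

Use one dish of the stable line with vehicle, one pretreated for about an hour with the transcription inhibitor DRB, and one pretreated similarly with a splicing inhibitor such as spliceostatin A. For the fourth, transiently transfect U2OS cells with SNRPA1-GFP and choose nuclei a few times brighter than your line. Use the two weeks to get that transfection working.

Film several nuclei together, since forty separate movies would take nearly seven hours. Show the clearest response beside the vehicle curve and name its condition, because recruitment after drugs or overexpression doesn't establish that the endogenous protein normally accumulates.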